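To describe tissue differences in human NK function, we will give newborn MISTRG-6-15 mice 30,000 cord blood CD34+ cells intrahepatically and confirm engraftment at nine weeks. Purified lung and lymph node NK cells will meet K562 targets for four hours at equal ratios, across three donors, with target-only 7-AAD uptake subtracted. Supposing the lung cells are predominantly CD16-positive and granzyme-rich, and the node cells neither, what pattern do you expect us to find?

Uptake of 7-AAD reports a breached membrane in any cell. Target-only subtraction removes spontaneous K562 death, but not dead NK cells, which may be more numerous after lung digestion. These could mimic killing if they entered the target gate. However, K562 cells are much larger, and labelling them makes this error small. If neither population killed, labelled targets would show roughly background uptake in both co-cultures.

The mouse host could also distort maturation, since lymph nodes develop imperfectly in such animals. To overturn the expected ranking, it would have to leave granzyme-poor node cells more lytic than granzyme-rich lung cells, which is unlikely within four hours. The stated phenotypes also match those in people, where lung NK cells are mainly mature and CD16-positive, and node cells are mainly CD56-bright with little cytotoxic content. The host may alter the size of the difference, but is unlikely to have created it.

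Lung NK cells should therefore kill clearly more K562 cells than node NK cells at matched ratios, with node killing low and the magnitude varying among donors. This would reflect greater maturity and granule content. CD16 serves only as a marker here, because K562 killing requires no antibody.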